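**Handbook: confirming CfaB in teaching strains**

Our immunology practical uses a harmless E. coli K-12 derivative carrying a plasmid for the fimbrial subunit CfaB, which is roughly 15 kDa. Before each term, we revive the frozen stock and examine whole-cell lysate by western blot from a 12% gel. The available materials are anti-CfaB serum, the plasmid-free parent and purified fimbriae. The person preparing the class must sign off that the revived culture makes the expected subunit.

1. **Grow the test strain and parent alike, and prepare lysates at equal cell equivalents.** Lysate can slow CfaB, so the backgrounds must match.
2. **Check that the standard is mature and untagged.** A tag can raise its band by a couple of kilodaltons, even above the test band, and mixing with lysate will not remove that difference.
3. **Mix purified fimbriae into some parent lysate before adding sample buffer.** This is the essential step, and it belongs in the first run. It exposes the reference to the same slowing as the test protein. Aim for similar band intensities so that positions are easy to compare.
4. **Load pure standard, spiked parent, test lysate and unspiked parent in adjacent lanes.** This puts the test between the two controls that decide its identity.
5. **Measure the gap between the pure and spiked bands.** They contain the same protein, so the gap shows the lysate's effect. Set a tolerance from repeat runs, because the size is poorly established. The evidence covers one protein in one laboratory's gel system, and the responsible component is unknown.
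6. **Sign off if the test band aligns with the spiked band and is missing from the unspiked parent.** Both bands may lie somewhat above the pure standard while staying near 15 kDa. Tell the demonstrators this, since insisting on a match to pure protein could condemn a good culture.
7. **Resolve doubtful results by adding standard to the test lysate.** A single stronger band supports a lysate effect, whereas a lasting doublet suggests incomplete processing or degradation. You can also add decreasing amounts of parent lysate to a fixed amount of standard and look for a shrinking gap.
8. **Use antibody agglutination or immunogold microscopy if surface display matters.** A lysate band shows only that the subunit is made.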